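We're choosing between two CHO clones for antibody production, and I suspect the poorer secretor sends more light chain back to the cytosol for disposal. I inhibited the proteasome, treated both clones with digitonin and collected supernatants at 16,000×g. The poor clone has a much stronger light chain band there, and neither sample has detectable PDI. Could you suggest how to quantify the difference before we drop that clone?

First find out whether that light chain is free. Secretory cargo travels in carriers too small to pellet at your speed, and PDI barely enters them. Each band therefore sets only a ceiling on extracted free chain, and the clones might simply differ in trafficking.

Clear fresh supernatants at 100,000×g for half an hour in the cold, following ERGIC-53 to verify carrier removal. Check accessibility before and after clearing by detergent-free immunodepletion, alongside an irrelevant antibody. Then compare clones by dividing the cleared signal by itself plus both pellets, corrected for cell equivalents.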